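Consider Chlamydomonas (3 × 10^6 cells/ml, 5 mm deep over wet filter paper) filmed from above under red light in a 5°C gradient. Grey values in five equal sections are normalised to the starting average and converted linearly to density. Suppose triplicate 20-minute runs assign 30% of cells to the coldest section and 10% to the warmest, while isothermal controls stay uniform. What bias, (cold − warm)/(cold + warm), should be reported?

The number begins with cells redistributing along the chamber. Red light provokes little phototaxis, and twenty minutes allows negligible growth. Cells that settle or stick to the paper remain in view, while the uniform isothermal controls argue against a fixed preference for one end.

Cells can also be carried by the water. A horizontal temperature gradient in a 5 mm layer drives circulation, with the upper fluid moving towards the cold end. For a chamber about 10 cm long, a rough speed is 0.1 mm/s, comparable to swimming. Flow alone cannot concentrate evenly suspended cells, but it could contribute if they gather near the surface, and isothermal controls do not test this. It bears on the cause of the accumulation without altering the measured distribution.

Next, cells become darkness as light passes down through the suspension and returns from the paper. Attenuation is approximately exponential, so crowded sections could be undercounted. The effective path is about 1 cm, giving a rough absorbance of 0.1 to 0.3 at the starting density, well short of saturation. The reported end sections span only 0.5 to 1.5 times that density. Curvature over this range could shift the index by roughly 0.05 to 0.15, depending on how the line was calibrated, but could neither create nor reverse the asymmetry. A dilution series in the same chamber would refine the value.

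Finally, densities become fractions. Equal section volumes make these proportional to cell numbers, and any common scale factor cancels in the ratio. The 60% of cells in the middle three sections do not enter it.

The bias to report is (30 − 10)/(30 + 10) = +0.50 towards the cold end, against about zero in the controls. It should be described as an image-derived accumulation index at 20 minutes. Attributing all of it to active thermotaxis would require a check on convection, such as repeating the run in a much shallower layer.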